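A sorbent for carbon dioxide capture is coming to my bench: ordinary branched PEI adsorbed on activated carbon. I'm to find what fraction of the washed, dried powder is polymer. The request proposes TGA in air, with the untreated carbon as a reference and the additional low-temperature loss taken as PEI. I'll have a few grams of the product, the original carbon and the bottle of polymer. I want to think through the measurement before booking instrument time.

The trace will come from weighing the powder continuously while air and heat remove material. It records the total lost, whatever the source. Subtracting untreated carbon assumes that the support behaves identically once coated, and even a flat reference trace can't tell me that.

There is a reason to question it. Oxidized multi-walled nanotubes non-covalently coated with quaternized hyperbranched PEI, heated in oxygen at 5 °C/min, lose far more below 400 °C than their blank and nitrogen-derived polymer content explain. Probably some of the support burns with the coating. That mismatch is known for one type of tube, and whether it extends to ordinary PEI, activated carbon or air isn't established. My support can burn, though, so I won't assume it is exempt.

First I'll wash out unbound PEI and dry the product. Next I'll request nitrogen elemental analysis of the product, the original carbon and the exact polymer applied. The carbon needs its own measurement because any nitrogen already in it would otherwise count as coating. With N as nitrogen mass percentage, my estimate is:

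Polymer wt% = 100 × (N_coated − N_carbon)/(N_polymer − N_carbon)

Since the request favours TGA, I'll also test that on a known composition. I'll weigh dry carbon and dry polymer at a ratio near the expected loading, combine them in water, and dry the mixture without washing. Washing would remove polymer and spoil the known fraction. Then I'll run the mixture and the bare carbon under the proposed air program, and compare the blank-corrected loss with the fraction I weighed in.

A clear excess would mean TGA overstates the loading, and a separate late combustion step wouldn't change that verdict. If TGA recovers known loadings of my materials, I can reasonably use it. Until it does, I'll hand over the nitrogen estimate and use the trace simply to show that coating took place.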